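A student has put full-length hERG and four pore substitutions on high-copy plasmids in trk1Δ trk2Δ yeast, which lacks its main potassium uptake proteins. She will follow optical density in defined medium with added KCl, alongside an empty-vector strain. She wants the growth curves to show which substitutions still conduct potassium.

Suppose growth requires influx J, and influx is roughly (a + b)K, where K is external potassium, a is background uptake and b is the channel's contribution. Only J/(a + b) < K < J/a separates the strains. Yeast's very negative voltage probably keeps hERG mostly shut, making b modest. Therefore, titrate both controls and select just below where empty vector starts growing. Expect rescue at about 5–10 mM KCl. At the customary 1 mM or less, even functional hERG fails. Results differ between laboratories, so confirm this window with unmutated hERG.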